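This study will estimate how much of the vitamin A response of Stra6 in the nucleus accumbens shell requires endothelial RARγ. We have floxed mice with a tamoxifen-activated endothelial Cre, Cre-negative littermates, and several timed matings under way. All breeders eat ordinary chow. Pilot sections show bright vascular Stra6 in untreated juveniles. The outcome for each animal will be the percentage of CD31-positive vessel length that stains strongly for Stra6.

Stra6 already induced by chow can persist for weeks after receptor deletion, so a chow-fed comparison could understate dependence. We will therefore analyze mice kept without vitamin A from embryonic day 14, given tamoxifen at four weeks, refed 14,000 IU/kg at five, and collected at six. Refeeding restores the control signal.

For each genotype, induction will be the refed mean minus the mean of littermates left depleted. We will report dependence of induction as 1 − (knockout induction / control induction), after confirming deletion, low depleted staining, and control recovery to continuously supplemented levels.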